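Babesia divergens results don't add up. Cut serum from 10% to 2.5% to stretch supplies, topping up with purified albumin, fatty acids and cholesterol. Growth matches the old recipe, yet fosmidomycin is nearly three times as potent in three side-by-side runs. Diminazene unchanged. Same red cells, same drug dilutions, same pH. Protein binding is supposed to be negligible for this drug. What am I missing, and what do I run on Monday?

My best guess is that you diluted out serum prenols, probably geranylgeraniol. P. falciparum phosphorylates these for protein prenylation, partly bypassing fosmidomycin, though this needs checking in Babesia. Fatty acids and cholesterol can't replace them, and untreated parasites make their own isoprenoids, so growth would look normal. Alternatively, the new recipe increases drug uptake.

On Monday, run fosmidomycin curves with diminazene controls, using one serum lot:

1. Compare both recipes with 10% serum plus supplements. Sensitization there implicates the supplements.
2. Restore the low-serum medium to 10% with delipidated, dialysed serum, and separately add back lipoproteins. Protection by whole but not delipidated serum supports salvage.
3. Add geranylgeraniol or farnesol at 5 µM, with drug-free controls, extending the fosmidomycin range upward. Rescue suggests salvage operates.
4. Add 200 µM IPP in both recipes. Full rescue suggests the extra potency is on target.

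If lipids don't explain it, compare dialysed with whole serum, then measure drug uptake. Either way, don't pool IC50s across recipes or assume either is prenol-free.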